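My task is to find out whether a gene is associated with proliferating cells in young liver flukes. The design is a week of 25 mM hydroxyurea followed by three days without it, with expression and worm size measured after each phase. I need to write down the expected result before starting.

I should predict that a neoblast transcript falls and stays low. With this exposure, worms can start growing again while proliferating cells remain scarce, so demanding rebound could eliminate a correct candidate. I will compare the gene, nanos, argonaute and final 24-hour EdU labelling against untreated worms of matching age, and favour the gene if they stay down together. This expectation rests on limited cell-count evidence, which my pulse will check. I will insist on rebound only at a dose where I have seen proliferation restart.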